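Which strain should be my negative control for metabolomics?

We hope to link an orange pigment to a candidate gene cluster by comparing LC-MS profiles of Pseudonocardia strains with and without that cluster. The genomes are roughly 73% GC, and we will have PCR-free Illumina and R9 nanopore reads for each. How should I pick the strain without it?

The usual choice is any strain whose hybrid assembly gives no hit, but that strain may still carry the cluster. If it then makes the pigment, you could reject the right candidate. With data like yours, assemblers that begin from short reads can skip whole clusters and upwards of a tenth of the genome. Some labs see this and others don't, so vet each prospective control.

Above all, give the long reads their own assembly. Use Canu with about 70× coverage, after removing reads below 500 bases or mean quality 9, and polish using Pilon and the Illumina data. Annotate both versions and compare them by nucleotide alignment, excluding contaminants and duplicated ends. Where the hybrid lacks continuously covered sequence, use the Canu genome plus any read-supported extras from the hybrid.

Then map the raw long reads to a close relative that has the cluster. Choose a control in which neither assembly contains it and the reads cover both flanks, ideally joining them, with no cluster-specific coverage.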